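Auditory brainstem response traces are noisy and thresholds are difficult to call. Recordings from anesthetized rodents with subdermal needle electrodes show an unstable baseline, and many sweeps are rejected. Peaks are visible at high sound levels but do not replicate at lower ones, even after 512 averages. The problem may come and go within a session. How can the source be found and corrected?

The likeliest cause is poor electrode contact. Check impedances during a noisy spell, aiming below 3 kΩ and within 1 kΩ of each other. Replace dull needles, then braid and tape the leads.

If impedances are fine, watch the raw trace. Irregular bursts suggest muscle activity from lightening anesthesia, so check the toe pinch and top up per protocol. Regular spikes are heartbeat, often reduced by repositioning the reference. For 50/60 Hz hum, unplug equipment piece by piece, starting with the heating pad, which cycles. Hold 37°C with a nonelectric pad. Noise persisting with the needles in saline implicates the rig, so check grounding and the preamplifier battery.

Filter at 300 to 3,000 Hz, present 21 stimuli per second, and collect two 1,024-sweep averages near threshold.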